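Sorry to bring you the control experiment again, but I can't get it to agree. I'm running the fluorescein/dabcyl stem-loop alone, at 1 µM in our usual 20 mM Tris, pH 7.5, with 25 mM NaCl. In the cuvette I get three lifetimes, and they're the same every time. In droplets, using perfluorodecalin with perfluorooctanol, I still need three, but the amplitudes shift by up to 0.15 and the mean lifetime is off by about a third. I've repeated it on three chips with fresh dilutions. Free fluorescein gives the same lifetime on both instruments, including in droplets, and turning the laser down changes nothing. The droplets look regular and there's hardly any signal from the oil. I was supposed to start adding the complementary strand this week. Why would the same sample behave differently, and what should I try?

Most likely your salt is too low for these droplets. In perfluorodecalin with perfluorooctanol, low salt can distort a hairpin's decay even when it's fine in a cuvette. The droplet surface is probably involved, though the mechanism is unclear, and free fluorescein needn't show it.

Try 150 mM NaCl first, in every aqueous inlet and the cuvette. Your hairpin may need a different amount, so titrate upward in both formats until amplitudes agree within about 0.03 and lifetimes within 10 to 20%.

If that fails, run the hairpin through the chip without oil. If it matches the cuvette, the interface or oil is responsible, and a bright droplet rim or a larger shift in smaller droplets would support adsorption. If it still differs, try a puddle on a coverslip. Agreement there implicates the tubing or channel walls, so flush with sample for longer, while disagreement points to fitting or temperature.

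The instruments may resolve your shortest component differently, which fluorescein's 4 ns decay doesn't test. Record a fresh instrument response, match the polarisation conditions, and fit both datasets with shared lifetimes. Match the stage and cuvette temperatures too, since the stem may be only marginally stable.

If the interface still interferes, or you need low salt, switch to a PEG-based fluorosurfactant at 1 to 2% in HFE-7500 and compare again. If you can't get it quickly, try 0.01 to 0.05% Tween 20 in the buffer, checking it in the cuvette too.

You can start the complementary strand in the cuvette this week at the new salt, as you'll need that reference anyway. Move to droplets once both hairpin and duplex match the cuvette and stay unchanged along the channel, so interface effects aren't mistaken for kinetics.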